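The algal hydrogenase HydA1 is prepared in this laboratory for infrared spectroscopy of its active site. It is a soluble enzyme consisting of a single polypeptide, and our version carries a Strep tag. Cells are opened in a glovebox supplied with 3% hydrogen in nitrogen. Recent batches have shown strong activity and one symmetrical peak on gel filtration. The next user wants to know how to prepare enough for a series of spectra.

Purify in the glovebox as usual. Hydrogen atmospheres can cost a complex a loosely attached partner, as with FdhF of formate hydrogenlyase, which is better retained in air. HydA1 is a single chain, so it has no subunit to lose.

1. Lyse and affinity-purify in degassed buffers, because oxygen destroys the active site.
2. Gel-filter anaerobically to remove aggregates, and pool the active peak.
3. Check purity and specific activity, which are suitable quality measures for this enzyme.
4. Concentrate the protein and seal the infrared cell inside the box to exclude air.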